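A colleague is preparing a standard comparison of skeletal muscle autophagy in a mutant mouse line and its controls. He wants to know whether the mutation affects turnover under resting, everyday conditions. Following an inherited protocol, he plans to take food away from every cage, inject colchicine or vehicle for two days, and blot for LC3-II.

This plan would measure induced flux, whereas his question concerns basal flux. It would also impose heavy weight loss that he probably has no need for. Colchicine at 0.4 mg/kg/day ordinarily elevates muscle LC3-II in mice that keep eating, and it can distinguish genotypes that way.

Because that response is inconsistent between laboratories, he should start with fed wild types, giving two daily intraperitoneal injections of drug or vehicle. The blot should include loading and LC3-II-positive controls.

Food withdrawal earns a place only if no increase appears after he has verified detection, dosing and group size. Raising the dose is unsafe, with deaths possible at 0.6 mg/kg. Fasting does recover the response in tibialis anterior from males four to five months old, while other animals need a pilot. It requires ethical approval, water, close observation and humane endpoints, and should be kept brief.

I recommend running the fed pilot now and, if it responds, comparing drug-minus-vehicle LC3-II between genotypes with food in every cage.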